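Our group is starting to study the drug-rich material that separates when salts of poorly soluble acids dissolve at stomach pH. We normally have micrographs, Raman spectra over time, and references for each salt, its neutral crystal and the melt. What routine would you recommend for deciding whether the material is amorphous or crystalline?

Build the routine around a direct test of crystalline order. Your references cover only the forms you happen to own, and an unknown polymorph may put a band exactly where the melt does. Micrographs cannot settle it, because droplets may remain spherical after crystallizing.

Follow the dissolving surface, cloudy liquid and precipitate separately through time, keeping samples wet and monitoring pH. At each point, compare the entire spectrum with your references, C–H region included, and then test for order regardless of the outcome.

For enantiopure drugs, use second harmonic generation at several polarizations. Require a sharp line at half the excitation wavelength, and use Raman maps to distinguish new crystals from starting salt. For potentially centrosymmetric crystals, or without that instrument, choose polarized microscopy or diffraction. Run replicates and confirm new forms by powder diffraction, bearing in mind that drying may transform them.

An amorphous assignment needs both full spectral agreement with the melt and a negative order test. This caution rests on one drug, so let these checks show whether yours behave similarly.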